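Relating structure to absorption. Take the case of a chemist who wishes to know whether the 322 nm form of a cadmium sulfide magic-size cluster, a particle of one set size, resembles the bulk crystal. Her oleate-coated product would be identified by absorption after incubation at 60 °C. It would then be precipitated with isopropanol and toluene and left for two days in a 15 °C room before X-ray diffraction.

The sample must be identified as it enters and leaves the diffractometer. Purifying these clusters this way sometimes produces ordinary quantum dots, whose diffraction could be mistaken for bulk-like order. In toluene or cyclohexane at 15 °C, the 322 nm form also reverts to a 311 nm form, with a half-life from under an hour to days. Powders can switch as well.

Laboratories obtain mixed results, so compare your mixture's spectrum with freshly redispersed powder after drying, storage and diffraction. If 311 nm absorption grows, try shorter storage or another temperature. If absorption appears beyond both peaks, try faster drying or synthesize with phenylacetic acid instead of oleic acid, and check again.

A student might ask, "How much can I trust phenylacetic acid, and what if it lets me down?" It gives powders of both forms without notable dots, but neither its superiority under identical purification nor an identical core is established. If dots remain, try an aprotic precipitating solvent and rescan. Interpret diffraction only from a powder whose spectrum holds throughout.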